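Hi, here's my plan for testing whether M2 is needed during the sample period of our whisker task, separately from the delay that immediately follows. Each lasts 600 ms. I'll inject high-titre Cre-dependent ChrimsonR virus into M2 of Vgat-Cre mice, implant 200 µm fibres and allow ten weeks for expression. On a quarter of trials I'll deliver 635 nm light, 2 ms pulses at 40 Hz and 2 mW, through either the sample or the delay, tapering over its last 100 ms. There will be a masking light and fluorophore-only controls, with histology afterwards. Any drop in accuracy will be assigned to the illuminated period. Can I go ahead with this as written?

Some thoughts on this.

The claim concerns when M2 is silent, while the experiment records when the light is on. With the delay starting immediately after the sample, those two have to match closely.

Heating should be small with 2 mW of red light at an 8 percent duty cycle. Mice can see 635 nm light, but the mask and fluorophore controls address that. Histology will reveal misplaced fibres or gross damage from expression. ChrimsonR normally closes within tens of milliseconds, which at first seems fast enough.

However, high titre and ten weeks could give very strong expression. Even a small fraction of channels remaining open might then keep interneurons depolarised after the pulses end. Dimming the light may also do little until the drive falls below saturation, so the taper could act more like an abrupt stop. The network then has its own recovery, with slow inhibition potentially prolonging suppression or release producing a rebound. Either would disturb the early delay on sample trials.

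Since delay activity in this region is often important for the upcoming choice, that spillover could lower accuracy even if M2 were dispensable during the sample. Fluorophore controls have no opsin and histology has no timing, so both would look perfect. I can't tell whether recovery here takes twenty milliseconds or several hundred, but I consider the risk substantial enough to undermine the attribution.

I wouldn't run it quite as written. First record M2 units in a few awake mice with the same titre, expression time and light train, checking that firing is suppressed and returns to normal by the boundary. If recovery lags, end the sample illumination earlier by the measured amount before collecting the behavioural data.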